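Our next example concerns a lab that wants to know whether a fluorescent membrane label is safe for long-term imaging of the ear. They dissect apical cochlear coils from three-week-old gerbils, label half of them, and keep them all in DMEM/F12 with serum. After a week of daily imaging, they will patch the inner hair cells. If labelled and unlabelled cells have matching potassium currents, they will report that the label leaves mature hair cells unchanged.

Notice the week in roughly millimolar calcium. These cells remain recordable for at least eight days, but that calcium closes most resting transducer channels, removing a current that maintains maturity. Expect both groups to lose fast BK current by about day 5 and regain the immature inward rectifier, I_K1, at roughly 100 pA by day 8. They could match because both regressed. To preserve more BK, reopen those channels by buffering free calcium to an endolymph-like 40 µM with about 2.2 mM HEDTA. The timings rest on few cells, so check against freshly dissected coils.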